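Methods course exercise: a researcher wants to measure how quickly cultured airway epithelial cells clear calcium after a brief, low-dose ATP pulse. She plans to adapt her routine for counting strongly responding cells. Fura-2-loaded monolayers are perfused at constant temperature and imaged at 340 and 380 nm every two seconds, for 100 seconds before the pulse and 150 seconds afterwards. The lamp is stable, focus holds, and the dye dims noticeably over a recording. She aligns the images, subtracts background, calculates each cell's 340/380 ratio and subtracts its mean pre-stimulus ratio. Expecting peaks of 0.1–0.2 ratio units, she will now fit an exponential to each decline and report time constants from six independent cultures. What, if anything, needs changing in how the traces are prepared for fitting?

She used to need only a peak big enough to count, and now she needs the shape of the tail, so let's think about what could bend it.

Movement, focus, lamp output and temperature are covered. Sampling every two seconds should be adequate for declines lasting tens of seconds. The ratio isn't strictly linear in calcium, but over such a small excursion it should be close enough.

That leaves the dimming. It's tempting to say the ratio takes care of it, and it does if both channels lose the same fraction. But must they? Bleaching Fura-2 can produce fluorescent species that respond differently to calcium, and any autofluorescence left after background subtraction becomes a larger share as the dye fades. So the ratio can creep while calcium stays constant. Subtracting the pre-stimulus mean removes an offset and leaves that slope in place.

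Would it be big enough to matter? We haven't measured it, but suppose a resting ratio near one drifts by just 0.01 every 100 seconds. From the middle of the baseline to the end of the recording is 200 seconds, so the trace finishes 0.02 off. That would hardly trouble a count of strong responders, yet it is 10–20% of her expected peak. Take a response of 0.15 with a 30-second time constant. After 90 seconds, only about 0.007 remains, while the drift contributes 0.014. The tail would be mostly artefact.

Upward drift would look like slower clearance, and downward drift like faster clearance. A free plateau in the fit can't properly absorb a slope, and six cultures imaged the same way could all share the bias.

Fortunately, she already has about fifty baseline points per cell from which to estimate the trend. Extending it across the next 150 seconds is an assumption, though, since bleaching can curve, and I wouldn't anchor it to the end of the response, where calcium may still be raised.

So I'd replace mean subtraction with a drift correction: fit a line to each cell's pre-stimulus ratio, extend it through the recording and subtract it before fitting the decay. She should check that this leaves a few identically imaged, vehicle-only recordings flat, and use their curvature to set the baseline shape if it doesn't.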